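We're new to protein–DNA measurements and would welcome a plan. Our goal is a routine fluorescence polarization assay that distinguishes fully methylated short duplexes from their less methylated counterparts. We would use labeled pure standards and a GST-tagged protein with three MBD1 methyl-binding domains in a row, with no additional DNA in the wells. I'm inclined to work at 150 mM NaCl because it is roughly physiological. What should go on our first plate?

Make salt a variable on that plate. Your assay needs contrast between probes, and it has no need to imitate a cell. When this fusion is tested by polarization on short duplexes without competitor, methylation makes little difference at 150 mM NaCl, while 300–400 mM gives good discrimination. Testing only your preferred buffer could make a sound reagent look useless. Different groups get different results, so let your own curves decide.

Use 10–20 nM probe in 20 mM HEPES, pH 7.4. For each of the two probes, run the protein from low nanomolar to several micromolar at 150, 300 and 400 mM NaCl. Stay at 150 mM if separation is good, and move up if it appears only with more salt. Should every pair overlap, examine the protein and probes before trying less probe or another construct.

Next, select a protein concentration with a large signal difference. For full versus one-strand methylation, 1.5 µM at 400 mM is a practical start. Confirm that mixtures spanning 0–100% fully methylated probe fall on a line, then use those conditions for every standard and sample.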